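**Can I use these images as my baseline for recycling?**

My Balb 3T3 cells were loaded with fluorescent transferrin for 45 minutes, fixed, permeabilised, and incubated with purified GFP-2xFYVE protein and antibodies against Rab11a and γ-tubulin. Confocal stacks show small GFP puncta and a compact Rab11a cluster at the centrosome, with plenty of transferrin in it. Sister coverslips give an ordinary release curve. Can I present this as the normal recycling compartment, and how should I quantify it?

Yes, you can. The concern with 2xFYVE arises when living cells express it. There it can sequester PI3P and act like a Vps34 inhibitor, scattering Rab11a while transferrin release looks normal, and picking dim cells does not rule that out. You added the protein after fixation, when trafficking had already stopped, so it could not have rerouted anything. Your stacks also show the compartment directly, with cargo inside it.

Go ahead with ordinary quantification of the images you have.

1. Choose cells that are fully contained in the stack and have no saturated signal. Outline each cell and its nucleus, and subtract background from every channel.

2. Find the centrosome in the γ-tubulin channel. Look through the lower slices too, since roughly one normal cell in five keeps its recycling compartment underneath the nucleus.

3. Draw a 90-degree sector facing the centrosome and reaching out half a nuclear diameter. This is the juxtanuclear zone. Treat the volume below the nucleus as a second zone and everything else as the periphery.

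4. Sum the Rab11a intensity in each zone and divide by the total for that cell. A juxtanuclear share of around one half is typical, with lower values where the cluster is subnuclear.

5. Calculate the Manders coefficient in three dimensions by dividing the transferrin intensity within Rab11a-positive voxels by the cell's total transferrin intensity. Use the same thresholding rule throughout. Something near two fifths is reasonable after this load, although the value depends on your optics and thresholds.

6. Show the individual cell values, summarise them by independent experiment, and choose a cell near the median for the figure.

Put the release curve beside the images, so that readers see both where transferrin goes and how fast it leaves. State in the legend that GFP-2xFYVE was applied as a stain to fixed cells.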